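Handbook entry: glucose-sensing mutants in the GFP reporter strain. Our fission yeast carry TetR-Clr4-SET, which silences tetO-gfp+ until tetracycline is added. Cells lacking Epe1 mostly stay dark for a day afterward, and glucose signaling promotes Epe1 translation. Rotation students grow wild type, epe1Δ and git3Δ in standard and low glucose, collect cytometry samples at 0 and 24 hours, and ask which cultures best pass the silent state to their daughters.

1. Examine time zero first. Unlike epe1Δ, git3Δ and low glucose weaken silencing here, despite increasing spreading at a native boundary. Evidence is limited, so check your cultures.
2. Gate at the 99th percentile of GFP-negative cells. Compare whole histograms with silenced wild type, because equal off fractions can hide shifts.
3. If they match, divide final by initial off fraction. Compare by doublings too, since slow division exaggerates persistence.
4. Otherwise, report defective initial silencing and unresolved inheritance. Division cannot make different starting chromatin equivalent, so late dark cells cannot simply be scored as memory.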